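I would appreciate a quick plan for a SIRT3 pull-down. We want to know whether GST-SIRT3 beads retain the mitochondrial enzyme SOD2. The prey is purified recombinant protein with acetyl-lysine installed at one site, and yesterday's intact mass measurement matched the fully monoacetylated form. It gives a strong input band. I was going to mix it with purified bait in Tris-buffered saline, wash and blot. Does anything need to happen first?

You can go ahead with that design. Sirtuin pull-downs need extra preparation when the prey comes from cells whose own enzymes may have stripped its acyl groups before harvest. That is when treating the culture with nicotinamide is useful. Your prey is purified, and you have just confirmed that it carries the acetyl group, so that concern does not apply.

Save an input aliquot, then add equal amounts of SOD2 to GST-SIRT3 beads and GST-only beads. Keep NAD⁺ out of the buffer, as you already planned, so that the bait cannot turn the substrate over. Incubate at 4°C with gentle mixing, using a little nonionic detergent if the protein sticks to the resin. Wash both samples identically in cold buffer, elute and blot them beside a known fraction of the input. Stain the membrane to confirm comparable bait loading.

Signal above the GST control supports direct binding. If you see none, try more prey and shorter washes, and check that the bait is active, since a brief enzyme contact may not survive washing.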